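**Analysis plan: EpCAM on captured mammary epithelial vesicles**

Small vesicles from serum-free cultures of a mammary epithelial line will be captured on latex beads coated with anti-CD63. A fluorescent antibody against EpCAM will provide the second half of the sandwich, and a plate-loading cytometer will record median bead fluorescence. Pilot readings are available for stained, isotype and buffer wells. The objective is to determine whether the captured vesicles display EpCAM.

Sandwich assays are usually scored against isotype or buffer wells, which can miss detection antibody adhering nonspecifically to the vesicles themselves. An EpCAM-free sample could exceed both.

Our reference will therefore be vesicles from confirmed EpCAM-negative cells, preferably of several types, that carry CD63 and load the beads comparably. Isolation, input, washing, antibody clone, fluorochrome and concentration will match the test samples. The endpoint is test fluorescence minus reference fluorescence. Detection requires this difference to exceed the variation among reference preparations consistently.

Beads will be blocked with glycine plus IgG, then tested with detection antibody alone, as blocking success differs between laboratories. Persistent background will prompt us to try staining and washing vesicles before capture. Because ultracentrifugation can retain antibody aggregates, that wash will use size exclusion. Reference vesicles and antibody-only samples will accompany either sequence.

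Evidence for nonspecific particle staining covers few markers, so these controls will establish its size for our antibody. Similar test and reference shifts will be reported as no specific staining detected, which does not prove absence.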